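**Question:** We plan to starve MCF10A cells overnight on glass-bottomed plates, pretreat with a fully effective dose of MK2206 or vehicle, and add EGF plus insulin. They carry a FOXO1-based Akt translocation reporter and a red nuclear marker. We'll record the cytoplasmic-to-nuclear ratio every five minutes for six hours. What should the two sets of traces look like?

**Best answer:** Your recording includes the moments after a broad stimulus, and you are reading one enzyme through the behaviour of its target. When many pathways switch on together, a target may answer to several of them, so blocking one need not silence it.

Here the growth factors supply the jolt, and the reporter's exit from the nucleus stands in for Akt. Some early export survives Akt inhibition, probably because other kinases contribute. If you expected a flat line with MK2206, you would wrongly decide that the drug had failed. You would also give Akt too much credit for the vehicle peak.

In this system the reporter becomes Akt-specific only after about an hour. Expect vehicle traces to rise and stay high, and inhibited traces to rise briefly, subside in roughly an hour, and stay low.

Add unstimulated wells and a second inhibitor, such as ipatasertib, in wells of its own. At each time, divide the median change from baseline under each drug by that under vehicle. Begin scoring once both fractions stay near zero, taking each cell's median over a common window such as 90–360 minutes.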